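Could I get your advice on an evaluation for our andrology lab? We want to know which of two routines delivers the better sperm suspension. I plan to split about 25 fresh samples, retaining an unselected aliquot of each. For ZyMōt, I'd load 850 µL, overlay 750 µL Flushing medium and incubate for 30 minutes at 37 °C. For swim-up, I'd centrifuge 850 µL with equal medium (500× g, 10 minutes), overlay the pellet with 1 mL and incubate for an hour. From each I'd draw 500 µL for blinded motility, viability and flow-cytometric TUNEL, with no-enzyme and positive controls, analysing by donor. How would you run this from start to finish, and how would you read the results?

The comparison is between two complete routines, which determines what counts as a confounder. Centrifugation could stress the swim-up sperm, especially when they are pelleted with leukocytes and immature cells. However, that spin belongs to the routine, as does the longer incubation, so any damage is a real property of the delivered suspension. It would undermine only a claim that ZyMōt selects better sperm, which would require an additional spun-then-ZyMōt arm.

Low recovery could matter more, because debris distorts TUNEL percentages when sperm are scarce. At a rough 1 million/mL, 500 µL still supplies 500,000 cells, which should suffice with careful washing and a DNA counterstain for gating. Only poor samples are likely to fall short, and these should be recorded as recovery failures.

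The plan can therefore run as proposed. Use ejaculates of at least about 2 mL, liquefy, mix, assess the baseline and start both arms together. For ZyMōt, load without bubbles, overlay, cover and collect slowly from the outlet at 30 minutes. For swim-up, remove the supernatant, overlay gently, incubate at 45 degrees of tilt and collect the top 500 µL without disturbing the pellet. Keep both at 37 °C in the atmosphere specified for the medium. Measure concentration, progressive motility and viability promptly, and fix each TUNEL aliquot at the same interval after collection. Stain and acquire each donor's set together, aiming for 10,000 sperm events, with gates set from the controls.

Read the within-donor differences between routines, using the unselected aliquot to show how much each improves on semen. Both should raise motility and viability and will probably lower TUNEL positivity. The better routine gives meaningfully lower fragmentation with comparable or better motility and enough motile sperm for the intended treatment. If quality is similar, yield, time and cost decide.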